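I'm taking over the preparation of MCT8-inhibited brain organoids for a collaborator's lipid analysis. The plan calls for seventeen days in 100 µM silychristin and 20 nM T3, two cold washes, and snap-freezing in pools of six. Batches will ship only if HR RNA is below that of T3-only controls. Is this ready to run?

The release rule certifies a treatment by something far downstream of it. With so many processes feeding into a marker like that, it can go the unexpected way while the treatment works perfectly well.

HR can do just that. Weeks of silychristin with T3 can leave it higher than with T3 alone, as deiodinase inhibition also does, for reasons nobody has established. I'd be throwing away properly inhibited batches.

Low HR can't be a condition of shipping, so I'll substitute reduced T3 depletion. I'll sample medium 48 hours after the final complete change and calculate 1 − (T3 with organoids / T3 in organoid-free wells). Pilot batches will set the pass mark, with about 80% expected for controls and clearly less for treated organoids of similar size and health. In those pilots I'll also check that the balance of 3,3′-T2 to 3′-T1 matches the controls, as it should for a transport block.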